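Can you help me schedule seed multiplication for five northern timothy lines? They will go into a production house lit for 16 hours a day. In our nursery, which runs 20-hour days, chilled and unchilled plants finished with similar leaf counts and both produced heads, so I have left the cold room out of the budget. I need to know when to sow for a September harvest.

Your nursery gives four more hours of light than the production house. Northern timothy can head unchilled at 20 h yet need cold at 16 h, so you risk harvesting no seed. Matching leaf counts offer no reassurance, as they often persist even where cold is essential.

Before fixing dates, compare unchilled plants with plants given 10, 12 and 15 weeks at 4–6 °C in short days. Grow all at 16 h for about 100 days, scoring heading and generative main and side tillers. Schedule around the shortest treatment beyond which these stop improving.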